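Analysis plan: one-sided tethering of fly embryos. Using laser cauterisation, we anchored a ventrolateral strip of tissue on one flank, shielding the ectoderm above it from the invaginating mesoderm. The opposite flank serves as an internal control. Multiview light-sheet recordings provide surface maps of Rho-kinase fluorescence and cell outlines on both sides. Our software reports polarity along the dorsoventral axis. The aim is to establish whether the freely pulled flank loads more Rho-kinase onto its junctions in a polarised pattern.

Calculate a direction-independent polarity amplitude for every cell before anything is averaged. In each frame, fit mean junction intensity to I(θ) = m + a·cos2θ + b·sin2θ, measuring θ from the anteroposterior axis, and take A = √(a² + b²). Pooling a and b first would let cells pointing different ways cancel, penalising the less orderly flank.

The primary outcomes will be the paired differences between flanks in A and dA/dt, with confidence intervals across embryos. Shuffling intensities among each cell's junctions will show how much amplitude noise alone produces on either side.

Alignment will be a separate outcome, given by the absolute value of δ = ½·atan2(−b, −a). The software's axis-based score behaves like A·cos2δ, so a 30° tilt halves it. The free flank could therefore score higher just because its enriched junctions have swung into line. A gap in that score without a gap in A will be read as pointing to alignment.

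Laboratories disagree on whether pulling also recruits protein, so we will check whether stretching junctions gain density faster than their shielded counterparts.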